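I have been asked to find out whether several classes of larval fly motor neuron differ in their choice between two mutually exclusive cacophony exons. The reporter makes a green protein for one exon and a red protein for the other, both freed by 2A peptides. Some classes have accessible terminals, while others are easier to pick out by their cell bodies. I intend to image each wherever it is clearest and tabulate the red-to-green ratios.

On reflection, that table would mix cell class with imaging site. Splicing is nuclear and the fluorophores are soluble, yet these reporters favor the dominant exon more strongly at terminals than in cell bodies. The same exon wins, but by a different margin, so two classes that splice identically could look different. If reporter transcripts are selectively carried down the axon and translated there, that could account for the shift, but my design has to handle it either way.

I need one compartment for every class, matched and unsaturated settings, and the site written beside each ratio. Pooling would require me first to image both sites in the same identified neurons in a few larvae and show that they agree closely enough.

To see whether a class difference depends on the colors, I can repeat the imaging with a color-swapped construct. Provided the two constructs splice alike, the square root of the product of their exon B/exon A signal ratios gives the molar ratio of the reporter products.

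Every class has an identifiable cell body, so I will measure them all there.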